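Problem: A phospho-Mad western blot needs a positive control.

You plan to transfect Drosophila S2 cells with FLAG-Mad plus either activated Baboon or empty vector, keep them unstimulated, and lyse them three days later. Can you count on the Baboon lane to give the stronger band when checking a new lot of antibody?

The standard approach is to expect a gain from an activated receptor, which can fail where a related pathway already supplies the signal. In the larval wing pouch, activated Baboon removes BMP-driven phospho-Mad. Your cells, however, are unstimulated and overexpress Mad, and under those conditions Baboon raises phospho-Mad.

Lyse with phosphatase inhibitors, load equal protein, and probe for phospho-Mad and FLAG. Look for more phospho-Mad per unit of FLAG than in the vector lane. Use the Baboon lysate as your positive control, as planned.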